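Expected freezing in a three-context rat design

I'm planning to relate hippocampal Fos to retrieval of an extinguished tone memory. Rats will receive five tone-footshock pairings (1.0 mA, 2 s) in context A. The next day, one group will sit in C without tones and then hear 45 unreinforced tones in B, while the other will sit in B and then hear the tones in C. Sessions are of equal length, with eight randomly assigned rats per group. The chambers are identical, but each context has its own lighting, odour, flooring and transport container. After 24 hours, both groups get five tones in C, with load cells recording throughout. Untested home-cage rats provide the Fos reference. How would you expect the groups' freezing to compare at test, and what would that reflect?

Renewal designs were developed in rats given discrete cues and footshock. They rely on tone fear transferring between contexts, on extinction remaining tied to where it was learned, and on the animals telling those contexts apart. Five strong pairings followed by 45 unreinforced tones should meet the first two requirements.

Identical chambers could weaken the third, letting either extinction or fear of A generalise. To erase the group difference, however, the rats would have to largely disregard lighting, odour, flooring and transport, all of which they readily discriminate. Some generalisation is possible, but that much is unlikely, and the load cells will show any contextual freezing before the first tone.

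Unequal familiarity with C could also mimic renewal, since a novel chamber can alter both movement and hippocampal Fos. Here, both groups spend equal time in B and C, and both receive tones in their second session. The order of the contexts differs, but that should matter little a day later. The meaningful difference is where the tone was extinguished.

Rats extinguished in B and tested in C should therefore freeze substantially more to the tones than rats extinguished and tested in C, most clearly on the early trials, with low pre-tone freezing in both. The higher freezing reflects ABC renewal, the return of fear outside the extinction context, while the lower freezing reflects retrieval of extinction. The Fos comparison between these groups addresses that contrast, whereas elevation over home-cage rats also includes transport, handling and test exposure.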